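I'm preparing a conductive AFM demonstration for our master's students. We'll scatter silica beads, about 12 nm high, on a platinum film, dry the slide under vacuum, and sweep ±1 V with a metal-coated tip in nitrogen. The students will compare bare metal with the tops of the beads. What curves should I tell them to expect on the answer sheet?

The metal should give a steep line, possibly saturating the amplifier. The beads are harder to predict, because they are such thin spacers between two conductors. On that scale, knowing that a material insulates doesn't guarantee that the assembled junction reads zero. With the tip just 12 nm from the platinum, your students might get a repeatable slope and decide that silica conducts.

Tunnelling is negligible at that distance, but leakage of unknown mechanism can make insulating particles resemble conductors up to around 20 nm. The evidence across labs is inconsistent, and some setups pass almost nothing through a few nanometres. Your beads could well give flat lines, but rehearse before promising that.

Prepare silica and gold particles from about 5 to 50 nm high on the same platinum. Use the class's drying routine, tip type and settings, and plot the slope around zero volts against measured tip height. Look for the height beyond which silica stays at the noise and gold remains high. If even the tallest silica passes current, suspect adsorbed water or contamination.

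Should 12 nm fall below your cutoff, give the class taller beads. Put the cutoff on the answer sheet, and have students attribute a slope to a particle only above it.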